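Skimming a gene-targeting result, I'd take a correct blot plus correct sequencing as proof that a mutation had replaced the normal gene. But a large duplication can leave a normal copy next door. Both tests see only nearby DNA, and any normal signal gets credited to the other chromosome. What I take from this is that a second test helps only against faults it could reveal.

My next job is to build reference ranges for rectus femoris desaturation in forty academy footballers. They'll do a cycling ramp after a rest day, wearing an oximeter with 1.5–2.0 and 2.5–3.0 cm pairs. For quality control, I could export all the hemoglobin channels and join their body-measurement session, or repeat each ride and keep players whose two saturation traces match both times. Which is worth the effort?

My two traces are the blot and the sequence, and fat is the unnoticed contributor whose signal I'd credit to something else. The slope calculation mostly disposes of skin pigment, but a few millimetres of fat lie inside both sampled volumes. It resembles muscle in saturation at rest and changes less with effort, so both falls are probably too small. They could match on every ride while my ranges labelled players with thicker fat as weak responders.

I'll take the first option, since matching saturations can't clear even these lean players of dilution. I'll get fat thickness at the probe site for everyone, and regress each pair's fall from light pedaling to exhaustion on it. From the export I'll calculate the long pair's percentage excess of total hemoglobin, which should be positive if the tissue is layered. Unlike counting gene copies, this won't give me the true value. If falls decline with thickness, I'll mark them as probably attenuated and present the ranges by thickness.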